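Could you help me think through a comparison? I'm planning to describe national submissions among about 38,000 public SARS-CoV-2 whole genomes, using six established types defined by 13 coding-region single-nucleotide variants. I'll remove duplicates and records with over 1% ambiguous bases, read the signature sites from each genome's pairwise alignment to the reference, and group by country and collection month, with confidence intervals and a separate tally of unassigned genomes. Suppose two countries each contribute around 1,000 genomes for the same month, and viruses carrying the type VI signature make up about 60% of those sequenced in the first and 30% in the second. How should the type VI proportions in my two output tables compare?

Signature typing is a direct lookup. Each genome is aligned to the reference, the bases at the 13 positions are read, and the combination determines its type. Each call is independent of the other genomes in the collection, so the same sequence gets the same label whichever country submitted it. SARS-CoV-2 genomes are so similar to the reference that locating these coding positions is straightforward.

The step that could shift a proportion is the loss of genomes through filtering or unreadable sites. A record that passes your 1% threshold can still contain about 300 ambiguous bases, and these occasionally cover a signature position. To erase the difference you describe, however, about half of the first country's type VI genomes would have to go unassigned, with almost no such loss in the second. Nothing here suggests that, and your unassigned tally would make it obvious. Removing duplicates and poor records should otherwise change the counts more than the proportions.

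Your tables should therefore show type VI at about 60% in the first country and 30% in the second, or roughly 600 and 300 genomes. With around 1,000 genomes each, the 95% confidence intervals will be approximately 57–63% and 27–33%. The difference is about 30 percentage points, with an interval of roughly 26–34, and the ratio is about two. That is far beyond ordinary sampling variation, even if related cases from local outbreaks make the true uncertainty somewhat wider.

Countries do differ in whom they choose to sequence, which would matter for estimating prevalence among all infections. Your aim is to describe submissions, so you can report that type VI was about twice as frequent among the first country's submitted genomes that month.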